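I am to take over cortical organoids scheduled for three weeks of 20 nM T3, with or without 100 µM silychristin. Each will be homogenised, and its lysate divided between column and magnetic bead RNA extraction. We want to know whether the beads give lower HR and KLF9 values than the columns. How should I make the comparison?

These genes lie several steps beyond the inhibitor's target, and a response that distant needn't follow the target's activity. Indeed, chronic silychristin can lift them above T3 alone, for unknown reasons. If I demanded a fall as proof of MCT8 blockade, I could reject a working inhibitor.

That mistake, though, requires an inference from expression back to transport. My comparison is between two halves of one lysate. Whatever the drug does to the transcripts is done before I divide it, and both halves inherit the result.

Ordinary qPCR will do. I'll reverse-transcribe equal amounts of RNA, run each pair on one plate, and examine the bead-minus-column differences in normalised Ct.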